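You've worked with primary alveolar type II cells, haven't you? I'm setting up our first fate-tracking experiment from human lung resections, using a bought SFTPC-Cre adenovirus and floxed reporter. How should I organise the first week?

I haven't worked at a bench myself, but I'd organise the week around transducing on isolation day, because SFTPC falls quickly in culture, especially on plastic.

- Beforehand, confirm that the promoter is validated in human cells, and test the reporter with CMV-Cre. An adenoviral reporter dilutes with division, so use a lentiviral one for longer tracking.
- On day 0, digest distal tissue, enrich for HTII-280, and save a cytospin for pro-SFTPC purity. Transduce in suspension for one to two hours, trying MOIs of 10, 30 and 100. Wash and embed about 5,000 to 10,000 cells per 50 µl Matrigel drop in alveolosphere medium with 10 µM Y-27632. Plate some on collagen-coated glass if you want rapid differentiation.
- On days 2 to 3, feed, withdraw Y-27632, and fix baseline wells. Stain for the reporter, pro-SFTPC, KRT5 and SCGB1A1 to establish what you labelled.
- On days 4 to 7, image and feed every other day, then fix for pro-SFTPC, KRT8, KRT17 and AGER. Expect spheres to be small still.

Include untransduced cells for autofluorescence, reporter alone for leak, and fibroblasts with both vectors for promoter specificity. Treat the first donor as a pilot, and hold any treatments until after the baseline, since your fate claims depend on knowing which cells started out labelled.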